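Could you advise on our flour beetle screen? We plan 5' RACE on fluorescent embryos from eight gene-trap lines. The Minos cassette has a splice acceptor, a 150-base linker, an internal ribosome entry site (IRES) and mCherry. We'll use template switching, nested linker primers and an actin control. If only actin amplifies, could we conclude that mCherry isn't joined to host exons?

Your negative would rest on recognising one version of the target, and other versions would give the same blank as true absence. Database screens can likewise miss the Yersinia enterocolitica gene ail while finding other genes, probably because their reference version differs too much.

Actin resembles those other genes: it can't show that your linker primers have anything to bind. One mosquito trap fluoresces well while splicing to a cryptic acceptor just before its reporter, losing linker and IRES. In beetles that is only a suspicion, but you could wrongly dismiss real fusions.

To settle it, prime reverse transcription 200–300 bases into mCherry's coding sequence, then nest at 120–180 and 50–100. Sequence short products too, and see where cassette gives way to host. A real junction should follow a cassette AG and coincide with a host splice donor.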